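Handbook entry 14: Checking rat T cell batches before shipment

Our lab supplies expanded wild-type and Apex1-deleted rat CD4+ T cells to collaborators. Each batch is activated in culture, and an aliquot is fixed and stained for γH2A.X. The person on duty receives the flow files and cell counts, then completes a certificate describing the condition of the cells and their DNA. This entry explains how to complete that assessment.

1. Compare each batch with naive and activated wild-type references. Healthy proliferating T cells stain strongly, so rejecting bright batches would discard good cells.
2. Never certify a dim knockout batch as undamaged. γH2A.X tracks replication and repair signaling. In mice, Apex1-deficient T cells lose signal as lesions accumulate, plausibly because abasic sites stay uncut and fewer cells keep cycling.
3. Record knockout intensity divided by activated wild-type intensity, both overall and at equal division number and DNA content. The working expectation is below one overall, and matching shows whether slower cycling explains it.
4. Base the DNA statement on an aldehyde-reactive probe assay, because it detects abasic sites that the stain can miss.
5. Report annexin V and cleaved caspase-3, because a dim culture may be dying. Weak staining with abundant lesions and apoptosis indicates failed repair.
6. Confirm the pattern in genotyped batches before setting cutoffs. The mouse evidence is thin, other groups' findings vary, and applying it to rat cultures is an extrapolation.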